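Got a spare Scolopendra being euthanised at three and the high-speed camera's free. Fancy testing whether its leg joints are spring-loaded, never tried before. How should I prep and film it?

Try a bend and release on freshly removed legs, then isolated joints. Handle the animal with long forceps, since the forcipules can still close reflexively. Cut several midbody legs at the base, keep them on saline-damp tissue and aim to finish within an hour.

Blot and superglue the segment just proximal to your joint onto a slide edge, so the tip swings horizontally without touching anything. Film from above with a scale and LED backlight, starting at 1,000 frames per second and 1/5,000 second exposure. Flex about 30 degrees with a pin, release, and repeat five times, then try extension.

Staying put suggests little recoil. A snap back could be a spring or trapped haemolymph pressurised by bending, so cut across both adjoining segments at mid-length, leave the ends open and retest. This vents the fluid and cuts the tendons, removing passive muscle pull. If it still snaps back, it's probably elastic. Slit the ventral membrane, sparing the dorsal hinge, to see whether that's the spring. Set up focus and triggering before three.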